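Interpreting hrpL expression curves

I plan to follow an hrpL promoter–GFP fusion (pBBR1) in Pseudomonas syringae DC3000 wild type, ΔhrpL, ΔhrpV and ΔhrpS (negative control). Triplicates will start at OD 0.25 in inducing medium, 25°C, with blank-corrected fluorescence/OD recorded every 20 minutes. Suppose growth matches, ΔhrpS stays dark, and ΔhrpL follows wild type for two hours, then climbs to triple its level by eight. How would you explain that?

The hrpL promoter is transcribed by sigma-54 RNA polymerase when activated by HrpR and HrpS. HrpL is itself a sigma factor, which switches on the type III secretion genes. Your fusion reports promoter activity whether or not the cell can make HrpL, and because GFP is fairly stable, fluorescence per OD reflects accumulated production minus dilution by growth.

Could the plasmid or GFP accumulation create the difference? A copy-number explanation would require ΔhrpL to acquire roughly three times as much plasmid, and only after induction. The strains carry the same replicon, grow alike and give matching signals for two hours, and there is no evident reason for HrpL to control pBBR1 replication. GFP maturation and dilution should also be shared. Accumulation smooths and delays the curves, but it will not separate strains that make GFP at the same rate. The dark ΔhrpS control shows that the signal depends on the normal activation pathway.

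The explanation is therefore that HrpL negatively regulates its own expression. Initially, both strains have little or no HrpL, so HrpRS drives the promoter equally. By about two hours, the wild type has built up enough HrpL to restrain further transcription. The mutant lacks that brake and continues making GFP faster, reaching three times the level by eight hours. The true onset of feedback is somewhat earlier than the visible split, because GFP takes time to mature.

The feedback could be local, with HrpL-bound polymerase at the adjacent, divergent hrpJ promoter obstructing the hrpL promoter. It could also act through an HrpL-induced product such as HrpV, which inhibits HrpS. Your ΔhrpV curve helps separate these routes. If it resembles ΔhrpL, HrpV could account for much of the feedback, whereas a curve well below ΔhrpL points to repression that works without HrpV.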